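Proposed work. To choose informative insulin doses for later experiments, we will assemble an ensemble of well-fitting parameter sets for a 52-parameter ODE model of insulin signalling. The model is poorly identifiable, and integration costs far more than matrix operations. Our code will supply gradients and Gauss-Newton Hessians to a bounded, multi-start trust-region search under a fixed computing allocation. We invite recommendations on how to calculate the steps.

Colleague's comments. Cheap algebra makes it tempting to optimize every step completely, but the function being optimized is only a sketch of the likelihood. Giving a solver more freedom on a sketch also gives it more ways to be misled.

Here the inaccuracies lie in the Gauss-Newton curvature. Slow runs would consume the allocation and leave a sparse ensemble, which could understate the range of predictions and hide the most informative doses.

Even when it costs nothing extra, the exact subproblem solution can yield fewer successful starts per gradient evaluation than a solution in the gradient–Newton plane, probably because it follows Hessian errors further. I would make the plane your default.

Scale each parameter by the square root of its distance to the bound that descent points toward, and add the absolute values of the original gradient to the scaled Hessian's diagonal. Find the Newton direction by SVD least squares and orthonormalize it with the scaled gradient, dropping one if they are parallel. Minimize the quadratic in that subspace within the radius, then scale back. If the step crosses a bound, take whichever of the truncated, reflected and constrained gradient steps predicts the greatest decrease.

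Since other labs' results are mixed, pilot this against the exact solver from identical starts. Count fits within two negative log-likelihood units of the pooled best, inspect that count and its ratio to total gradient evaluations, and switch only if the exact solver clearly does better.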